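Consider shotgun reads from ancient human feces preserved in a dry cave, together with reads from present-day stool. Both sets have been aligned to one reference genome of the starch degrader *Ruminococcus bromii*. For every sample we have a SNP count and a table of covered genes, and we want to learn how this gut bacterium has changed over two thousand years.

An aligner places each read on the closest acceptable sequence, whichever species produced it. With L callable sites and divergence d between source and reference, we expect about L × d SNPs. Over a million sites, a strain differing by 1% gives 10,000, while a sister species differing by 7% gives 70,000. Reference genes that the sister lacks receive no reads. Its DNA is equally old, so damage cannot expose it. This is how *Candidatus* Tannerella abscondita imitates ancestral *T. forsythia* in calculus.

Identity must therefore be established independently of the reference. Assemble and bin each sample separately, keeping genomes with at least 50% completeness and under 10% contamination. Since relatives may be unnamed, add isolate and metagenomic genomes from across the genus. Since members of a species generally share at least 95% average nucleotide identity, cluster at that threshold and verify the clusters with marker gene trees.

Only comparisons within a cluster describe change within a species, so give each its own reference, SNP alignment, and gene table. Whether these feces contain such a relative remains unknown until you check.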